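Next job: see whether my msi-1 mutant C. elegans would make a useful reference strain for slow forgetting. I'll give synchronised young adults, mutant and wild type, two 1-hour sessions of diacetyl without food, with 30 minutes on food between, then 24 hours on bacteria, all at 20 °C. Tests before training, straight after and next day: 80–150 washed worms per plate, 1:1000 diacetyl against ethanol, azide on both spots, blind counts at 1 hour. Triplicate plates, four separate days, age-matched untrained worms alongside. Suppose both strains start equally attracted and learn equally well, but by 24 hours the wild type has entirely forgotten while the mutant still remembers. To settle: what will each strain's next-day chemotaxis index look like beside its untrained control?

Pairing diacetyl with the absence of food reduces attraction to it, so memory appears as a lowered chemotaxis index. Taking the index as worms at diacetyl minus worms at ethanol, divided by the total, forgetting appears as a return towards the untrained value.

One possible complication is that the next-day animals are older and have been laying eggs. An age-related change in attraction is shared by the age-matched controls, and would obscure the result only if their index fell close to the trained level. That is unlikely in adults this young responding to 1:1000 diacetyl. Untrained offspring could dilute the memory signal if counted, but after 24 hours at 20 °C they are eggs and small larvae, easily distinguished from adults.

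Another is that training could depress the index through hunger or sensory adaptation. Both may contribute immediately afterwards, but two hours without food are followed by a full day of feeding, ample time for general recovery. The test itself exposes washed worms to diacetyl without food, yet most reach a spot well within the hour and azide holds them there, leaving little opportunity for fresh learning to alter the score.

The next-day wild type should therefore be indistinguishable from its untrained control, while the trained mutant should remain clearly below its own. As rough illustrations, both untrained groups might score 0.7–0.9, the trained wild type also 0.7–0.9, and the trained mutant 0.2–0.5, depending on how much it learned and retained. Remembering need not produce a negative index. A persistent trained-versus-untrained gap in the mutant alone, following equal initial learning, would make it a useful slow-forgetting reference.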